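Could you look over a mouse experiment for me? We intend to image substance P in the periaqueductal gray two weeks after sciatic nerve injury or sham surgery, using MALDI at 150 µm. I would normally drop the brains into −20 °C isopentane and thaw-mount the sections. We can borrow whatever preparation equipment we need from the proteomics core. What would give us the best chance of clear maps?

Heat each fresh brain to 95 °C in a borrowed tissue stabilizer, about a minute after decapitation, and only then freeze it. In rats, your usual preparation leaves many intact peptides, including tachykinins, two to six times weaker than heating does. I suspect peptidases working after death are mostly to blame, and I'd bet mice behave similarly. You can see for yourself by heating half a spare brain, freezing the other half simultaneously, and comparing substance P and its fragments on one slide. Plan on heating both surgical groups.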